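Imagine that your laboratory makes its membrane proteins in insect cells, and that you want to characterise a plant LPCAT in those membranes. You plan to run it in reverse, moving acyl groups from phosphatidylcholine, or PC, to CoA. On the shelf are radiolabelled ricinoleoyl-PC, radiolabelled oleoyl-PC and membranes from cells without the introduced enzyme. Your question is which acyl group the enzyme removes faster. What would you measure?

The reaction scheme tells you to measure acyl-CoA. But that only ranks substrates fairly if similar shares of their products survive in that form.

Consider Arabidopsis LPCAT2 in yeast microsomes. Released oleate is recovered mainly as acyl-CoA. Released ricinoleate is almost all free acid, even when unlabelled oleoyl-CoA is there as a trap. Free acid goes into the chloroform, so anyone who discards that layer sees hardly any use of the very group the enzyme prefers. Yeast thioesterases are probably responsible.

That behaviour is established in yeast. Your insect membranes may or may not share it, so you should let a comparison choose your readout.

First, offer an equimolar mixture of the two sn-2-labelled PCs. The yeast conditions give you a starting point: 9 nmol total PC, delivered in benzene to freeze-dried microsomes containing 43 µg protein. Evaporate the solvent, then add 200 nmol CoA, 1 mg albumin and 10 nmol oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Allow an hour at 30 °C, and treat your control membranes identically.

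Next, extract with acetic acid and chloroform/methanol, and throw nothing away. Run the chloroform phase on a thin-layer plate and count each free acid. Wash the aqueous phase and protein with chloroform, then saponify, acidify and extract. Separate and count those fatty acids, which tell you what was present as acyl-CoA.

Now subtract the control from each measurement, convert to nanomoles and write down two ratios. One is ricinoleate to oleate in acyl-CoA alone. The other is ricinoleate to oleate in acyl-CoA plus free acid. This comparison is the heart of the experiment, because a clear difference tells you that acyl-CoA alone misreports selectivity.

If the ratios agree, the simpler count will serve for this pair in your membranes. If they clearly differ, make the two-phase sum your measure of release.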